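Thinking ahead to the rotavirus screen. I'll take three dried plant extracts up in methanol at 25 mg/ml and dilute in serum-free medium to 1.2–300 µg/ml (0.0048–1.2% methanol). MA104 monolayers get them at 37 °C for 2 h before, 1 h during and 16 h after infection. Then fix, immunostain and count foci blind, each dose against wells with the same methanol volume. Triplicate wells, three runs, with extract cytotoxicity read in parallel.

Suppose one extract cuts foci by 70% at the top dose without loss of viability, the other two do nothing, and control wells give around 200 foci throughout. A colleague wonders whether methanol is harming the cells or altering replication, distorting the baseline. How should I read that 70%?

The solvent question turns on what differs between the wells being compared. At 300 µg/ml, a 25 mg/ml stock contributes 1.2% methanol, roughly 0.3 M. That is enough to merit checking over a 19-hour serum-free exposure, but the matched control receives the same amount for the same time. Any effect of methanol alone is therefore already in the baseline.

The counts also show how large that effect is. Controls give around 200 foci from 0.0048% to 1.2% methanol, a 250-fold range. If solvent were appreciably harming the cells or changing replication, the counts should drift as its concentration rose. To explain the result, it would have to bring about 200 foci down to about 60, and it produces no evident fall.

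A remaining possibility is that methanol and extract together injure the cells, leaving fewer able to support infection. Such injury would have to be substantial to remove 70% of the foci, yet viability is preserved at that dose. The two inactive extracts, carrying the same methanol, also argue against a general effect of plant material plus solvent. An interaction peculiar to the active extract is not strictly excluded, but nothing observed points to one.

The 70% should be read as a real, extract-dependent reduction in rotavirus focus formation at 300 µg/ml, from about 200 foci to about 60, without detectable cytotoxicity. Methanol is not distorting the baseline, and the design needs no change on that account. Because extract is present before, during and after infection, the result does not identify whether it acts on the virion, on entry or on later replication. The extract is a reasonable hit to take forward to a finer dose-response series and time-of-addition experiments.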